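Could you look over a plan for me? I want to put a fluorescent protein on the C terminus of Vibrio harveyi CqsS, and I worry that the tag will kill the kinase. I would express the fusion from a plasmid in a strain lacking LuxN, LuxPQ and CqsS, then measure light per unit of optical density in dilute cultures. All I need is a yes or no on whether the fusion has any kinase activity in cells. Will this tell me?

A hasty write-up would turn a dark culture into "the tag has no effect," which is more than light can show. Plasmid-expressed variants such as H324A fully repress light in this background, although the purified proteins give much fainter autophosphorylation bands than wild type. If you wanted to claim normal activity, you would need to assay the purified fusion as well.

You are asking only whether any activity remains. Repression requires an active CqsS kinase, so your reporter answers that directly.

1. Grow the fusion strain alongside strains carrying untagged CqsS, inactive N320A and empty vector.
2. Dilute the cultures enough for light carried over from the starter cultures to fade.
3. Read independent cultures at matched low density. Untagged CqsS should be dark, and both negative controls should be bright.
4. If the fusion strain is bright, check expression by western blot, because a missing receptor also leaves the light on.

Go ahead as planned, without purification or radiolabel. If the fusion represses light, conclude that it retains kinase activity in cells.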